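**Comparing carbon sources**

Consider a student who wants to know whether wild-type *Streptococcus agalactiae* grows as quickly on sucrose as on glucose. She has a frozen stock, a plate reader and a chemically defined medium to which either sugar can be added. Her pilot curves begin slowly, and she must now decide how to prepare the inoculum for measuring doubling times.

Most people would first adapt the cells overnight in defined medium. Yet just one to three such cultures can enrich mutants of FabT, the fatty acid synthesis repressor, so the curves may no longer describe the wild type. Instead, grow separate colonies overnight in Todd Hewitt and refresh them in that broth to OD600 0.4. Wash twice in sugar-free defined medium and inoculate at 0.05. Fit log OD after the first one or two doublings. Finally, sequence *fabT* from whole starting and final populations, looking for mixed peaks, because selection can continue in the plate.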